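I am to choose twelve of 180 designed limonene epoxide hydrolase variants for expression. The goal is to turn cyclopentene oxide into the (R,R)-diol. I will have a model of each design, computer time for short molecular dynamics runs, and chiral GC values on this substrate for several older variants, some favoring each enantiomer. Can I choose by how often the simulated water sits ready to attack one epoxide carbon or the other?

This amounts to counting near-attack conformations, so I should recall where that goes wrong. When this enzyme acts on cis-stilbene oxide, the counts name the wrong major product about half the time, however much sampling is added. Bulky or conjugating groups on the reacting carbons are the thing to look for.

Cyclopentene oxide has neither. It is a small aliphatic epoxide, and counting is reported to work for that class in this very enzyme. I can plan an ordinary screen.

First I'll place the substrate and the attacking water in each model, and work out which carbon must be attacked to give the (R,R)-diol. Swapping those labels would invert every answer.

Next I'll write down our usual distance and angle criteria for a reactive pose, and apply them unchanged to all the variants.

Then I'll run the simulations and tally the qualifying frames at each carbon. Whichever route collects more frames gives the predicted major enantiomer.

The older variants will go at the front of the queue, as the routine check that any system deserves. The tallies should identify both the (R,R) and the (S,S) producers, and should do better than assigning the more frequent preference to all of them. Their GC values exist already, so this costs only a few extra runs. An unexpected failure would stop me from dropping designs on the counts.

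Finally, I'll have the chosen designs expressed and their enantiomeric excess measured, since that is the number the project needs.

Nothing about this substrate calls for expensive quantum chemical work on transition states, or for assaying all 180 designs. With the routine check passed, I will filter on the counts and send twelve predicted (R,R) producers to the bench.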